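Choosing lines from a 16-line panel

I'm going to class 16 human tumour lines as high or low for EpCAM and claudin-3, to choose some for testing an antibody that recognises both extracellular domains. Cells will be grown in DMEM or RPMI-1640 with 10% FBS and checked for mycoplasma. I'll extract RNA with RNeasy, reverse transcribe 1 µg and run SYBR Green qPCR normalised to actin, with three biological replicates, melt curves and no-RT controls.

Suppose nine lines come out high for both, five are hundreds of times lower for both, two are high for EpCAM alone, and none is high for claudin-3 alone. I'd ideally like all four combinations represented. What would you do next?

The antibody will see surface protein, so I first wonder whether transcript levels could put lines in the wrong class. Translation, trafficking and EpCAM shedding can all alter surface abundance, and claudin-3 can be partly hidden in junctions. But I would expect those effects to be roughly severalfold, whereas your groups differ by hundreds of times. They could reorder the nine double-high lines, but are unlikely to reverse the high and low classes. Variation in actin between lines is likewise much too small to explain that gap.

Next I consider whether the missing claudin-3-only class signals a problem. Both genes belong to the epithelial programme and tend to be expressed together, so mostly double-high or double-low lines, with a couple expressing EpCAM alone, make biological sense. The claudin-3 assay evidently works in nine lines. Screening more lines might eventually find the fourth combination, but making it is a surer route.

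I would accept the classification and choose two or three double-high lines, both EpCAM-only lines and one or two double-low lines, favouring those that grow well in your intended assay. As the first step of the binding work, I would run live-cell flow cytometry with separate antibodies against the extracellular parts of each target, using gentle non-enzymatic detachment. I expect it to agree with the qPCR classes. For the fourth combination, I would stably express claudin-3 in a double-low line, sort for surface levels similar to those of the natural high lines, and keep an empty-vector counterpart. That gives you all four combinations, with a matched pair showing whether the antibody binds through claudin-3 alone.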